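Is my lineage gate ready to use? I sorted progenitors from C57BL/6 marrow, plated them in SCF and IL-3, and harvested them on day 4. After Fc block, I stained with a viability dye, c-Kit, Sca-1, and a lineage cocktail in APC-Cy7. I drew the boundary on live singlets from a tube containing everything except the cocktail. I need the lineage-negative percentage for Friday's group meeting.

**Best answer:** Yes, go ahead with your fluorescence-minus-one gate. That control becomes misleading when IL-3 cultures run for about two weeks or longer and accumulate mast cells. These bind antibodies nonspecifically and look dimly lineage-positive, which calls for a boundary set with matched isotype controls and for heparin to reduce the binding. You harvested sorted progenitors on day 4, before that population develops. Your control accounts for the autofluorescence and spillover that matter here. Apply its boundary to the fully stained sample, and report the percentage of live singlets that fall below it.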